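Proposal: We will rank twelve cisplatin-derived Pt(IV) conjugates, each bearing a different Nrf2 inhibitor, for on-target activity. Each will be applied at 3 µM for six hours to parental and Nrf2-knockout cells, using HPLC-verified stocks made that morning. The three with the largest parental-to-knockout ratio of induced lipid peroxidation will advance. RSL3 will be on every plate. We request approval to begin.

Review: Degraded stocks often spoil such rankings, but yours will be fresh and verified.

My concern is that the counter-screen alters a process every candidate needs in order to work. Such a screen can reward compounds for remaining inert in the control line.

These conjugates require reduction, and Nrf2 loss may weaken the cell's reducing capacity. Your winners could be those the knockout activates worst, while better inhibitors are discarded. The literature is divided, so this needs testing compound by compound.

A silent knockout does not demonstrate on-target action, whatever its baseline or RSL3 response. Before starting, please add 3 µM free cisplatin, alone and with each free ligand, to bypass activation. Correcting for glutathione would not help, since protein cysteines can reduce Pt(IV). For each shortlisted conjugate, measure total cellular platinum and, by LC-MS, intact prodrug and released ligand in both lines. Trust its ratio only where uptake and release are comparable.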